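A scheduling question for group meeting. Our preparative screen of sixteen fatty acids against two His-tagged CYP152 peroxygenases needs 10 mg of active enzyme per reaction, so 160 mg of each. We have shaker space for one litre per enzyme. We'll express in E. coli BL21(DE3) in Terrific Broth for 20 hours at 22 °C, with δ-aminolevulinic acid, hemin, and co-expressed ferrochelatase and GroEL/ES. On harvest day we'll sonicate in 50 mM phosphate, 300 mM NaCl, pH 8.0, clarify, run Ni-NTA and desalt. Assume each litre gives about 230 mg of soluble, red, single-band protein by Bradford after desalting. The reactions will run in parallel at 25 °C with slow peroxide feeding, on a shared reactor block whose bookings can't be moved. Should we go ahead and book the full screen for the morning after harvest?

You need 160 mg out of 230, so about 70% of each preparation has to be active enzyme, before any handling losses. The question is whether anything you will know on harvest evening establishes that.

GroEL can accompany its clients through Ni-NTA and count in a Bradford assay, but a large amount should show near 60 kDa, above a typical CYP152, and you have a single band. Imidazole can coordinate the heme iron, but desalting should remove most of it. Phosphate and salt are benign here, and slow feeding already addresses peroxide damage. None of those would make me delay.

The hemin is harder to dismiss, because it is a sticky pigment as well as a supplement. BL21(DE3) takes it up poorly, and material carried down with the pellet meets your protein during sonication. There it can bind to surfaces or His tags, or enter an empty pocket without forming the proper cysteine thiolate ligation. Protein-bound heme would survive desalting, so the preparation could be convincingly coloured while partly inactive. Aminolevulinic acid and ferrochelatase do favour proper loading inside the cells, but they don't guarantee that heme supply keeps pace with this much expression. Even a half-loaded preparation would look red, and both Bradford and the gel count empty, misloaded and working enzyme alike.

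You may well have enough, then, but both enzymes must clear 70% on a quantity you haven't measured. You could measure it that evening, but a poor result would arrive after you were committed, with no time or spare shaker space to grow more.

I wouldn't book that morning. Make and freeze the first batches, and on a thawed aliquot of each, quantify thiolate-ligated enzyme from the reduced CO difference spectrum. Because these enzymes can reduce poorly and read low, back that up with a small turnover reaction on a known substrate such as myristic acid. Book the block once you have 160 mg of active enzyme banked for each, pooling a second litre if necessary. I am confident in that order of work, although a shortfall is only a risk.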